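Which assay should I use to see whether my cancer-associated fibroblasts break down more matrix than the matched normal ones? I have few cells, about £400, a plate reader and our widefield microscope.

I'd use thin fluorescent gelatin and your widefield microscope, because it needs few cells and detects membrane-bound as well as secreted protease activity. Labelled gelatin and the MMP inhibitor GM6001 should roughly fit your budget if you already have stains and fixatives.

1. Coat poly-L-lysine-treated coverslips with 0.2 mg/mL fluorescent gelatin, crosslink with 0.5% glutaraldehyde for 15 minutes, quench with sodium borohydride and wash well.
2. Seed about 5,000 to 10,000 cells per 12 mm coverslip, matching passage and serum. Pilot 24 and 48 hours first.
3. Run each line in duplicate with and without 10 to 25 µM GM6001, plus a cell-free coverslip.
4. Stain actin and nuclei, image ten random fields and compare GM6001-sensitive dark area per cell, ideally across three or more donor pairs.

Cancer-associated fibroblasts pull hard and can tear the coating, so treat angular holes with bright rims as mechanical damage, especially if they persist with GM6001.

If tearing dominates, try dye-quenched gelatin with serum-free, phenol-red-free conditioned medium in your plate reader, although few cells may give little signal. Gelatin zymography is cheaper and more sensitive for MMP-2 and MMP-9, but shows enzyme levels rather than net breakdown. If your real interest is fibrillar collagen, use fluorescent collagen I gels and measure released label instead.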